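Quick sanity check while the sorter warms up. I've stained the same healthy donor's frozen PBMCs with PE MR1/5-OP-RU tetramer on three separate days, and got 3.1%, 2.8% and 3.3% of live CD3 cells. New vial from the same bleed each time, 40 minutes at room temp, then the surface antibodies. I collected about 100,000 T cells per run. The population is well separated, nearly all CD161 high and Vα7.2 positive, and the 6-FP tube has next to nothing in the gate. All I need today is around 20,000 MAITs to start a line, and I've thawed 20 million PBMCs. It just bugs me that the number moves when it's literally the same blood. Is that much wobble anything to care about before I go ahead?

No, that wobble is normal, so go ahead and sort. Your three runs average about 3.1% with a CV of 8%, which is good agreement for separate thaws stained on separate days. Counting roughly 3,000 MAIT events gives you about 0.1 percentage points either way by chance alone, and small differences in recovery and gating easily cover the rest. A distinct CD161-high, Vα7.2-positive population with a clean 6-FP control is just what you want.

You also have plenty of cells. If about half of your 20 million PBMCs are T cells, you're starting with around 300,000 MAITs. Even losing three quarters through washing and sorting would leave you well over 20,000.

Stain as before, scaling up for the cell number, and filter just before loading. Gate on live, single, CD3-positive, tetramer-positive, CD161-high cells and sort in purity mode, with the 100 µm nozzle if it's already fitted. Collect into serum-rich medium, wetting the tube walls first, since small numbers of cells are easily lost on dry plastic. If time allows, keep collecting past 20,000 and seed a backup well.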